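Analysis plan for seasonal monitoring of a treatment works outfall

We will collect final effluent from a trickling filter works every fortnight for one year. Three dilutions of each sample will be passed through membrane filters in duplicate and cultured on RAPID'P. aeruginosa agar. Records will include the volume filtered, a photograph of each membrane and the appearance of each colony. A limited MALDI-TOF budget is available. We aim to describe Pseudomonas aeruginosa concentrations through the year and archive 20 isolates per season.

The primary outcome will be the concentration of presumptive colonies that regrow with a target colour when streaked directly on the same agar. A simple blue-green count would be unsuitable, because most true effluent colonies are brown-tinged and most purely blue or green ones are other organisms. Widening the colour rule alone would still admit bacteria that grow on a membrane but cannot grow on the medium beneath.

1. We will incubate membranes at 41.5 °C for 21 ± 3 hours and select those bearing 10–80 colonies.
2. All blue, green and brown colonies, including intermediate shades, will be classed as presumptive.
3. Each will be restreaked, at most eight to a plate, and incubated under the same conditions. We anticipate losing about a quarter, with very little loss of P. aeruginosa, for the price of a few plates and one day.
4. The number retained will be divided by the millilitres of original effluent filtered and multiplied by 100 to give a count per 100 mL.
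5. For the archive, we will allow 30 initial picks per season and identify survivors by MALDI-TOF, since around one in ten may still be another species. We will revise this allowance after the first batch.

These expectations have a limited evidence base, so we will verify them at the outset. Every colony on several membranes, regardless of colour, will be streaked on both the selective agar and a non-selective agar, then identified. We will tally true and false positives (TP, FP) and negatives (TN, FN) before and after restreaking. Sensitivity is TP/(TP+FN), specificity is TN/(TN+FP), and the false share of presumptives is FP/(TP+FP).

We will continue if the false share drops sharply while sensitivity holds nearly steady. Any change of medium or temperature will require a fresh check.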